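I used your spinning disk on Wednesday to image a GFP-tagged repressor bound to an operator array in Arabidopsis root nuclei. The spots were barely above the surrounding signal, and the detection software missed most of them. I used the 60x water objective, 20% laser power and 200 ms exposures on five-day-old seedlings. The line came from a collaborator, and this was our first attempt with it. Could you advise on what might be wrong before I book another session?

My best bet is too much unbound GFP repressor. Once the array is full, extra protein only adds background, and more laser brightens both. Your settings sound reasonable.

Before rebooking, screen 20 seedlings for dim nuclei with clear spots. If expression is inducible, try tenfold less inducer. Better contrast in dimmer nuclei would confirm the cause.

If nuclei instead barely exceed an untransformed control, suspect silencing and request earlier generation seed. If spots worsen with depth, image epidermal cells nearest the coverslip and adjust the correction collar. Uniformly bright, spotless seedlings may lack the array, so ask whether it segregates separately.

Next time, take stacks at 0.3 to 0.5 µm steps and match the software's spot size to a visible spot. If contrast stays poor, request a weaker expressing line.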